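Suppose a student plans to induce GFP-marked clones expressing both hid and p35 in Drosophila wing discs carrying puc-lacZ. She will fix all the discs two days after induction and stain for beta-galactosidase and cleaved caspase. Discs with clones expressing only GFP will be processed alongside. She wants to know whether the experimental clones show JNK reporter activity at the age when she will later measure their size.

Question 1. When can a single collection give a false impression of JNK activity in cells expressing hid?

It can do so when the cells are going on to die. In wing discs, puc-lacZ has barely changed at the end of a 6 h pulse. With 6 h of recovery, it appears in dying cells and survivors alike, whereas a 16 h pulse with that recovery labels mainly survivors. A claim that dying cells don't respond therefore needs a comparison with a short pulse plus recovery.

Question 2. Which feature of her experiment decides whether that applies?

Her clones also express p35, which prevents them from completing apoptosis. Such undead clones persist and are positive for puc-lacZ two days after induction. That is the very time she is asking about.

Question 3. Does she need additional schedules?

She does not, because she is making no claim about when the response begins or about normally dying cells. She should fix once at two days, compare the reporter in experimental and control clones, and report the result for that age.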